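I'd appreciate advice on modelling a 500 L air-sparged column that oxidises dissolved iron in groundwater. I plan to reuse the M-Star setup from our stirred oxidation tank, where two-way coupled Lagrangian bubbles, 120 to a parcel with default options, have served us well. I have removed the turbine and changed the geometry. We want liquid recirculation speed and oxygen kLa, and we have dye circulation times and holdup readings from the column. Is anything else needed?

Removing the turbine is the detail that matters. It used to supply most of the momentum, so a shortfall in bubble force had little effect. Now bubbles supply all of it.

M-Star weights a parcel's force by its bubble count raised to the third-law coupling exponent, historically 0.5 by default. Your 120 bubbles would drive the water like 11, costing upwards of half the recirculation. You could still get a believable kLa, since the gas stays in longer.

Verify that setting and raise it to 1 before touching anything else. Then reduce the parcels to 50 or fewer if affordable, to limit bias in kLa. Run one case with every bubble tracked, shrinking the column if necessary, and check mean speed, holdup and kLa independently. Use your dye times and holdup readings to validate the exponent and parcel size in combination.

Screen the output for surface instability and gas fractions over one. Full coupling is usually manageable in a pilot column, but may become unstable in a full-size waterworks contactor.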